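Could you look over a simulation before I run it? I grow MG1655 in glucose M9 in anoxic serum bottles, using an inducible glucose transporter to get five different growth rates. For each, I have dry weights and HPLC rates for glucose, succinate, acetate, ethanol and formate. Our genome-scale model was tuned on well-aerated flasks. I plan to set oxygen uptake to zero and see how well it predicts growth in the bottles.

Replace the ATP maintenance first, or you will overcharge your fastest bottles about threefold. Total maintenance fits at around 70 mmol/gDW/h in fast aerobic growth, probably partly because models overrate respiration. Fermenting cells need only around 20, almost regardless of growth rate.

Start by closing oxygen and clearing both old maintenance terms. At each inducer level, fix measured growth and succinate secretion, then find the ATP drain that makes minimum glucose uptake equal your HPLC value.

Next, fit a line through the five drains against growth rate, leaving slope and intercept free. It may well be flat. The intercept becomes the maintenance reaction's lower bound. The slope becomes the growth-associated cost in the biomass reaction, where you should edit ATP, water, ADP, phosphate and protons together and keep the building-block ATP.

Finally, predict acetate, ethanol and formate. Growth went into the fit, so these are your independent test. Other labs have had mixed results, so see that they agree before trusting the new values.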